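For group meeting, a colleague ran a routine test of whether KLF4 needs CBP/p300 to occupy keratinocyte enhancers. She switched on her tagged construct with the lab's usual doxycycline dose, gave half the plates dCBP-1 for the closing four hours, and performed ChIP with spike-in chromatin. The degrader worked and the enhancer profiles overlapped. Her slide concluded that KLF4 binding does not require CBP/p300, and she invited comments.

The conclusion is premature because she never measured tagged KLF4. This degrader can lift transgene output, so surplus protein could be covering a binding defect, which spike-in scaling would miss. Evidence for that rise is thin, but a quantitative nuclear blot on her own schedule will check it. If the arms are unequal, she should titrate doxycycline in the drug-treated plates to reach the vehicle protein level and rerun the ChIP, rechecking KLF4 and depletion in that batch. Meanwhile, her slide should read, "Signal was unchanged at the same inducer dose."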